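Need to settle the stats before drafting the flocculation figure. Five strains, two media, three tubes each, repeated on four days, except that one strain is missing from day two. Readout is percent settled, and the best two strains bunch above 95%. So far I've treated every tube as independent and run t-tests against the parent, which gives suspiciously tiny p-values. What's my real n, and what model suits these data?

Your n is four per strain and medium, and three for the strain that missed a day, assuming fresh cultures each day. The tubes are technical replicates, so counting them separately made your p-values too small.

I'd fit a linear model to logit-transformed values, with day as a block:

- Convert each tube to a proportion and take the logit, which spreads out values near the ceiling. If any read 0 or 100%, pull them slightly inward and check that the amount doesn't change your conclusions.
- Average each triplicate, leaving 38 values.
- In R, fit lm(y ~ strain * medium + day), with day as a factor. Keep day two, since the model handles the gap.
- Use emmeans for Dunnett comparisons against the parent within each medium. The interaction tests whether strain differences depend on medium.

If one culture was split between the two media, use lmer instead and add (1 | day:strain) for that pairing. If the residuals still look uneven, beta regression is a good fallback.

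For the figure, plot daily means on the percent scale, colored by day, with back-transformed estimates and 95% confidence intervals. Describe the best two strains as near the assay's ceiling. Ranking them would take another run with a shorter settling time.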